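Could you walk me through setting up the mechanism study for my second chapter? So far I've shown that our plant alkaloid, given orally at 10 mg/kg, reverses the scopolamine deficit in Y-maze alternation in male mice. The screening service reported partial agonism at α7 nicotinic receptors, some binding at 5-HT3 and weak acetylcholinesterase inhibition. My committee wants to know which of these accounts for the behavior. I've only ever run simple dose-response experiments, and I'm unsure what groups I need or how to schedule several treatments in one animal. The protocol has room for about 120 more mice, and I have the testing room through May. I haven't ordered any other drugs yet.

I'd build the study around blocking brain α7, and narrow down the other two targets with cheaper assays. The usual blocker, methyllycaconitine (MLA), enters the brain poorly and may leave most receptors free, so a failed block would be inconclusive. I'd use NS-6740, a brain-penetrant silent agonist that desensitizes α7 with little channel opening. Results with MLA vary between labs, so verify whichever you choose. Order NS-6740, the α7 agonist PNU-282987 and donepezil. Also request a functional 5-HT3 assay now, because blocking that receptor can itself reverse scopolamine deficits, so ondansetron might simply mimic your alkaloid. Include NS-6740, which inhibits 5-HT3 at micromolar levels, and confirm that it blocks your alkaloid's α7 currents.

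Spend about 24 mice piloting PNU-282987 (around 3 to 10 mg/kg i.p.) against scopolamine, with and without NS-6740 (10 mg/kg s.c.). Give four more NS-6740 and four vehicle, and have a binding lab confirm near-complete brain occupancy at your testing time by ex vivo radioligand binding. Then run five groups of 12: vehicles only, scopolamine, scopolamine plus alkaloid, scopolamine plus alkaloid plus blocker, and scopolamine plus blocker. Add 12 given blocker alone to check that it doesn't impair alternation. Confirm those group sizes against your earlier variability.

Keep your established doses and intervals. A typical schedule is blocker 70 minutes before testing, alkaloid at 60 and scopolamine at 30, followed by eight minutes in the maze. Move the blocker nearer testing if the pilot block is weak. Every mouse gets all three administrations, with vehicle as needed, and is tested once. Stagger mice 15 minutes apart, include every group each day, and rehearse the timetable without animals.

Score blind and record arm entries, since scopolamine increases activity. Set exclusions beforehand, such as fewer than eight entries. Your key test is the alkaloid by blocker interaction in a two-way ANOVA of the four scopolamine groups. Loss of the rescue supports α7, while partial loss suggests incomplete block or a second target. An intact rescue argues against α7 only if brain blockade is verified.

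Freeze hippocampus and cortex immediately for an Ellman cholinesterase assay, using donepezil as the assay control. Dilution can hide reversible inhibition, so also compare brain alkaloid levels with its IC50. This matters because α7 blockade could also blunt the benefit of raised acetylcholine.

Keep the last 16 mice for follow-up, such as challenging the rescue with the 5-HT3 agonist SR 57227A if your alkaloid proves a potent antagonist. Check now that your protocol covers the added drugs.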